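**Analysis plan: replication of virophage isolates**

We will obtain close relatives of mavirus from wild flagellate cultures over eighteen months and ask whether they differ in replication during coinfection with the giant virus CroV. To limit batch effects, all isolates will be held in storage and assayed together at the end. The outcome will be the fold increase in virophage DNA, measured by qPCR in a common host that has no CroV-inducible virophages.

Inocula will come from frozen carrier cells. Thawed filtrates are wholly noninfectious, possibly through particle damage, and would falsely register as nonreplicating isolates. Repeat inductions of wild hosts would change the mixture being compared.

Each fresh isolate will be allowed to integrate into the common host without CroV, and qPCR-positive clones will be cryopreserved. Recovery will use CroV infection, filtration and normally one amplification round. Live sources will continue until thawed vials yield infectious virophage. We will list unrecoverable isolates as missing, and compare only those confirmed by sequencing and CroV-dependent multiplication.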